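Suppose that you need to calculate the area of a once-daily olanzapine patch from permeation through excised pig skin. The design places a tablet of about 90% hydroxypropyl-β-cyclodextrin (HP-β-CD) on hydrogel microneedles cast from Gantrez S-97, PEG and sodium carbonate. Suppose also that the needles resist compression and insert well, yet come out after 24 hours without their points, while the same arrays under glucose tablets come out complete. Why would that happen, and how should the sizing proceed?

This gel sheds its tips in excised pig skin after a day beneath olanzapine tablets containing roughly 80% or more HP-β-CD. Compression and insertion tests give no warning, since they describe a needle that has neither swollen nor met the dissolved tablet. An area calculated from these runs would belong to a patch that cannot be removed whole.

The mechanism has not been established. Cyclodextrin may interact with the gel and weaken it. Alternatively, the highly swollen gel may tear on withdrawal, with glucose protecting it by restricting swelling. The remedy is the same in either case, because citric-acid-crosslinked PVA/PVP stays intact under these tablets. Changing the tablet to glucose is no solution, as olanzapine delivery then becomes undetectable.

Begin with an aqueous blend containing, by weight, 15% PVA (85–124 kDa, 87–89% hydrolyzed), 10% PVP (58 kDa) and 1.5% citric acid. Cast it, dry it and crosslink it at 130 °C for three hours. Expect about a fifth of the swelling that Gantrez shows in buffer. This does not call for a larger patch, since olanzapine delivery is at least as high.

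If the final design uses a gel and tablet not already known to stay intact together, qualify them as a pair. Insert about ten arrays into excised skin over buffer at 37 °C, and cover half with the intended tablet and half with glucose tablets. Wait the full wear time, withdraw them all in the same way, and count missing tips and embedded fragments under magnification. Loss under the intended tablet calls for a different gel and a repeat. Loss under glucose too calls for a look at curing, swelling and handling. The counts reveal breakage without explaining it.

Accept a pair when its tablet dissolves and all its needles emerge whole. For the present design, measure 24-hour delivery per unit area with PVA/PVP, and divide the target daily delivered dose by that value for a first estimate of patch area.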